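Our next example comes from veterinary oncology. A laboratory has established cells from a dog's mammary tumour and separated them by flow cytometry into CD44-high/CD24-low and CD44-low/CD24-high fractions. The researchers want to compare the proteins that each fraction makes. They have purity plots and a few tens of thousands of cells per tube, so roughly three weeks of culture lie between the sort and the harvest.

Begin by growing both fractions, attached, in every candidate medium for 14 days, and compare viability, CD44/CD24 staining and morphology. Accept only a medium that keeps both alive and distinct.

Your leading candidate should be equal parts DMEM and F12 with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. The corresponding fractions of ras-transformed human mammary cells can remain stable in it for approximately a month. Results vary among labs even with human cells, and canine cells may differ again, which is why you test.

Why not simply trust mammosphere medium? Because selecting for a state in suspension is different from preserving it on plastic. Attached human stem-like cells can give rise to epithelial CD44-low/CD24-high cells in that medium within a fortnight, while their non-stem partners die off. If that happened here, your only protein sample would come from a blend.

Having chosen, start from fractions over 99.5% pure, verify sphere formation separately, and repeat the staining weekly and at harvest, with unsorted cells setting the gates.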